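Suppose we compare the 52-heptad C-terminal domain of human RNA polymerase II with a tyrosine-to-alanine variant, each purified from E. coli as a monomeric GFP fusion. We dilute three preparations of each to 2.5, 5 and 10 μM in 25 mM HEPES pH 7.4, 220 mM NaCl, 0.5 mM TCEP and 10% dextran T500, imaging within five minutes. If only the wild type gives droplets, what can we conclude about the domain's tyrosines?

Let's start with what differs between the tubes. We have the same tag, buffer, crowder and concentrations, and expression in E. coli gives us essentially unphosphorylated domains. The variant loses the tyrosine of each YSPTSPS-type repeat, so we have removed about 52 aromatic side chains from an otherwise matched, disordered chain.

Could GFP be making the droplets? We might worry because fluorescent proteins can associate weakly, and dextran favours association. But this is a monomeric version at no more than 10 μM, and the variant carries exactly the same tag. If GFP were enough, we should see droplets with both. The tag could still shift the concentration at which condensation begins, quite possibly upwards, since it adds a soluble, charged domain. That limits what we can say about the threshold of untagged CTD. To explain away our comparison, though, the droplets would have to depend mainly on contacts between GFP and tyrosines, which is much less likely than contacts among the long, repetitive chains themselves.

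We should also ask whether the variant simply misses our window. It might condense at a higher concentration or after a longer wait. However, a blank across a fourfold concentration range, where the wild type condenses within minutes, still shows a reduced tendency to condense. We just cannot say how large the reduction is.

So we can conclude that the tyrosines are required for droplet formation by this CTD fusion under these conditions, at up to 10 μM, most likely because they supply many weak contacts between chains. Alanine removes the ring, the hydroxyl and much of the bulk together, so we have not established which feature matters, or that the same requirement holds in cells. Phenylalanine and leucine variants would be the natural next step for separating those features.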